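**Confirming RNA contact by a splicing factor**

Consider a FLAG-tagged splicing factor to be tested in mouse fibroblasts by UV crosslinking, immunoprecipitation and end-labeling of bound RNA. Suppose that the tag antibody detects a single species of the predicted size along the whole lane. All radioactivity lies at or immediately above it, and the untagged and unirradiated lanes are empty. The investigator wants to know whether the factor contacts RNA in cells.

Most workers would first lay the autoradiograph over the immunoblot and look for label at the protein's position. Here that is the correct analysis. Align the two images of the membrane by their markers, confirm that the irradiated and unirradiated samples contain comparable amounts of the factor, and record where the signal falls. A slight upward spread is normal, because the attached RNA fragments slow the protein.

The empty unirradiated lane shows that labeling requires crosslinking, which argues against direct phosphorylation of the protein during the labeling reaction. The empty untagged lane shows that the signal is not simply material that sticks to the beads.

Attention to the main band alone can mislead when that band is blank and a lesser tag-reactive form carries the radioactivity. Each form must then be judged separately, and breakdown after lysis excluded. In this example one species accounts for the entire signal, so that work is unnecessary. Report that the factor crosslinks to RNA in cells, and proceed to mapping its targets.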